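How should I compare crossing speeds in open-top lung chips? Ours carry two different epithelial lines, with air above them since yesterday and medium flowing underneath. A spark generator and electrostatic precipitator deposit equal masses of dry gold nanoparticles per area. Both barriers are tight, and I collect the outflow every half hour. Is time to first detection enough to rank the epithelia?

Not by itself. Even dry particles land in liquid the cells have made, and one line may maintain several times more. The extra dilution and distance could postpone detection without any cellular difference.

Before deposition, measure film thickness on sister chips by confocal imaging, without adding aqueous liquid. Estimate starting concentration in µg/mL as 10 × dose (ng/cm²) / thickness (µm). At early and late stops, analyse two surface rinses separately from cells and outflow.

Prolonged surface retention in the wetter chip, followed by catching up, is suggestive only. Vary the thickness and see whether the delay follows.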